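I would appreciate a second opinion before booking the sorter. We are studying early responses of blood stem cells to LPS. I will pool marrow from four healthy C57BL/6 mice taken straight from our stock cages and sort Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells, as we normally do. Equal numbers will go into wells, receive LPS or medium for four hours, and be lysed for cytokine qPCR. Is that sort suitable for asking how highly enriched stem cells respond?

Yes, keep your normal sort. Selecting on CD201 causes trouble when inflammation comes before staining. Within hours of an LPS injection, stem cells lower their CD201, so the gate discards responders and makes treated mice look depleted. Your donors are unchallenged, and the cells meet LPS only after selection. Whatever happens to CD201 in the well cannot remove a cell from your lysate.

I would proceed as follows:

1. Gate live singlets and apply your full marker combination, placing the CD201 boundary with a fluorescence-minus-one tube.
2. Check purity on a small aliquot if the yield allows.
3. Divide the same sorted pool between LPS and medium, and handle the wells alike.
4. At four hours, lyse all the cells in each well and run the qPCR with reference genes that are stable under treatment.
5. Repeat with independent marrow pools, since wells from one pool are technical replicates.

Describe the starting material as CD201⁺ phenotypic stem cells. In resting marrow, that marker enriches for the better-engrafting cells, which suits your question.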